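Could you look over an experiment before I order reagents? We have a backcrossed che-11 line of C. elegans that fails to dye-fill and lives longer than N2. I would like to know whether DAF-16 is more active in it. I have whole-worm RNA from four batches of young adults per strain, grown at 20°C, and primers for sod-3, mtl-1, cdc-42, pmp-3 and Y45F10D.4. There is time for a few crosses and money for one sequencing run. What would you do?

Build your panel around genes that DAF-16 represses, and do not make your answer depend on sod-3 and mtl-1. In another cilia mutant, daf-10, neither is induced in young adults, although longevity largely requires daf-16. Most of the DAF-16-like changes there are decreases, which your current primers would miss.

1. Order primers for dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. Add sodh-1 as a tentative induced marker, and retain your two reporters with a daf-2 positive control.

2. Normalize all four batches to your three reference genes and take −ΔΔCt as the log2 fold change. Calculate one mean for repressed targets and another for induced ones. A concerted fall, perhaps two- to fivefold, fits activation even if nothing rises.

3. Start crosses to daf-16 and daf-12 nulls now. Several of these markers need DAF-12 for their repression in daf-10, and genetics lets you keep them while identifying the cause. Compare che-11 with N2, and each double with its single null. Grow everything on identical bacteria, because many of the genes respond to pathogens. Assign a change to DAF-16 only if it diminishes without daf-16 and the interaction is significant in a two-way ANOVA on ΔCt.

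4. Use the sequencing run, since your line is uncharacterized. These markers come mainly from one daf-10 allele at one age, and fewer than half may carry over. Apply hypergeometric tests to up- and down-regulated genes separately, using several independent DAF-16 lists as well as DAF-12 and pathogen-response lists. With n changed genes, K targets and N measured genes, expect nK/N overlaps by chance. Verify new markers by qRT-PCR.

5. Run lifespans on all six genotypes. A factor can alter transcripts without being needed for longevity, as DAF-12 does in daf-10.

If your original reporters stay flat, report that as a whole-animal result, since induction in a single tissue could go undetected.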